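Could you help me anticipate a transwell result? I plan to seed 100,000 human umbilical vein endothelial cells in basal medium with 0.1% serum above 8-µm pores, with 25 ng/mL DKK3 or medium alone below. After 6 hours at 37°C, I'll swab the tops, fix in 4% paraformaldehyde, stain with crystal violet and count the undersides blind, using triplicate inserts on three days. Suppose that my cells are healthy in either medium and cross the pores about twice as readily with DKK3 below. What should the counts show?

I picture one of these cells arriving in the insert, rounded and freshly detached. It settles within minutes, spends perhaps the first hour attaching and spreading, and then has several hours to find a pore and squeeze through. Serum is scarce, but I am told it stays healthy in either medium. Six hours is also too short for division to contribute much, so extra cells underneath should mean extra crossings.

I wonder whether it still senses a gradient late in the run. DKK3 diffuses upward, but a protein equilibrates slowly through a membrane largely covered with cells, and the twofold difference in crossing is already given. Any fading would bear on whether I call the response chemotaxis or general motility, without changing the expected counts.

Next I follow the cell out of the pore. Could it drop into the well before I count it? To erase the difference, the DKK3 group would have to lose about half its migrants while the controls lost almost none. Healthy endothelial cells emerge gripping the membrane and spread across its underside, so that seems unlikely. The swab touches only the opposite face, and provided the insert stays moist, the brief wait for fixative gives the cell no time to retreat or detach.

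Finally, I ask whether it finds the underside already full. In a 24-well insert, 100,000 cells make a crowded upper layer, and very heavy migration could compress the ratio through overlapping cells. With only six hours in 0.1% serum, though, I expect a minority to cross and to remain countable.

I therefore expect about twice as many crystal violet-stained cells on the undersides with DKK3 as with medium alone. If controls gave 40 cells per field, for illustration, DKK3 should give roughly 80. Absolute numbers may shift between days, but the ratio should stay near two.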